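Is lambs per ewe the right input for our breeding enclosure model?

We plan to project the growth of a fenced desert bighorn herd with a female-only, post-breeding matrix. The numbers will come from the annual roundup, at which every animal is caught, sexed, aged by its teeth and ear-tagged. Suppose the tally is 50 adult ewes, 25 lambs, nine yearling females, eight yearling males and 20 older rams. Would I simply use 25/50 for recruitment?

Yes. The thing to ask about any lamb:ewe ratio is whether the ewes are really all adults, and yours are.

That can fail when free-ranging desert bighorn are classified at a distance. Those surveys often show few or no yearlings, and the probable cause is that yearlings of either sex are written down as ewes. Where the shortage persists, a workable response is to divide lambs by ewes plus all yearlings, then give adult females that ratio and yearling females double it.

You will have each sheep in hand. Sex is seen directly, and the incisors distinguish a yearling from a mature ewe. Since the whole herd is caught, there is no unseen group to allow for either. You can build the model in the standard way:

1. Divide lambs by adult ewes. With your figures, 25/50 = 0.50.

2. Multiply by the female share of lambs. Using 0.5 gives 0.25 female lambs per adult ewe, and your handling records will let you check that share.

3. Estimate survival for each stage from the tagged animals present at successive roundups, accounting separately for any you release or bring in.

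4. Move the survivors forward each year and apply the recruitment rate to the adult females then present. Keep yearling females as a nonbreeding stage until they move into the adult class.

5. Confirm that the starting herd reproduces the lamb total before you split by sex. Here, 50 × 0.50 gives 25.

Take care not to attach a doubled yearling term to this adult-only ratio. It would add 9 × 2 × 0.50 = 9 lambs, giving 34 in a pen that holds 25. Pooling the denominator as well would roughly cancel that excess, but would throw away good age data for no benefit.

Go with 25/50, applied to the adult ewes alone.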